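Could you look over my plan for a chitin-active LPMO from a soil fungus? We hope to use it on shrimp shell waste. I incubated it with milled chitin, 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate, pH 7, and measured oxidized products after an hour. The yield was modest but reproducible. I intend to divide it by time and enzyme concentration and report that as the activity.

That number could partly reflect your buffer. In some LPMOs, phosphate slows copper reduction about tenfold and hastens inactivation, although evidence is sparse, so test yours. Repeat in phosphate and MOPS at matched pH and temperature, quenching samples from the start. Report initial rate and total turnover separately. If product formation stops with peroxide remaining, add fresh enzyme; a restart indicates inactivation. Then lower ascorbate and chitin separately. Each reduction supports many cleavages, so slow reduction costs product only when re-reduction becomes limiting, which a widening gap between buffers would suggest.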